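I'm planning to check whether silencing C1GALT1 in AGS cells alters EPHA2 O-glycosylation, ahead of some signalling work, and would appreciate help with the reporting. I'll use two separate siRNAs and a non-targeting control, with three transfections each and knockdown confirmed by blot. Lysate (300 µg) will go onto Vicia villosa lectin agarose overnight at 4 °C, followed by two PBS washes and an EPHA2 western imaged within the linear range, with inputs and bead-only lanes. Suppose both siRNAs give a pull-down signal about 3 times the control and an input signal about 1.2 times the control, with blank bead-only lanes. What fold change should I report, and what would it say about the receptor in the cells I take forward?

The pull-down signal depends on both the amount of EPHA2 and how readily the lectin captures it. Vicia villosa lectin prefers terminal GalNAc, particularly the Tn structure on serine or threonine. C1GALT1 normally covers that sugar with galactose, so silencing it should increase binding. Correcting for receptor abundance gives 3 divided by 1.2, or 2.5.

Capture through N-glycans is conceivable, since some end in GalNAc. Most do not, however, and C1GALT1 does not build them. A constant N-glycan contribution would raise both signals and compress the ratio. To create this result, such structures would have to more than double as an indirect effect of both siRNAs, which is much less likely than exposure of the enzyme's own substrate.

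EPHA2 could also ride down on another Tn-bearing protein, since two PBS washes are mild and blank beads exclude only sticking to the matrix. That would require a stable partner to carry much of the recovered receptor. Direct binding is the likelier explanation in a cleared detergent lysate, although a lectin blot of immunoprecipitated EPHA2 would establish it formally.

The remaining concern is reading a ratio as a proportion. Capture rising from 2% to 5% and from 20% to 50% gives the same fold change, and a whole-cell lysate includes intracellular as well as surface receptor. This limits the wording without altering the number.

The result should be reported as an approximately 2.5-fold increase in lectin-bound EPHA2 normalised to input, calculated per transfection and shown for each siRNA, alongside the 3-fold and 1.2-fold values. It indicates that the knockdown cells contain more EPHA2 bearing truncated O-glycans, with little change in total receptor, and supports proceeding to signalling work. It does not specify how many sites, or what share of surface receptors, are affected.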